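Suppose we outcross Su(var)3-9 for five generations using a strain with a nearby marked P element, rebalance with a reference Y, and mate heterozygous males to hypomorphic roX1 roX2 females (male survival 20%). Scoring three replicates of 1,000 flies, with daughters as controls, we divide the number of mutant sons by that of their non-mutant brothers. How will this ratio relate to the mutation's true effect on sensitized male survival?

All sons inherit the same roX1 roX2 chromosome and reference Y, and the two classes are conceived in equal numbers. Their adult ratio therefore measures relative survival, while the corresponding daughter ratio corrects for viability differences affecting both sexes, including those of the balancer.

Could background from the P-element strain mimic an effect? Unlinked variants segregate equally into both classes of brothers, which also share mothers and vials, so these cancel. Only variants on the paternal third chromosomes travel with the scored classes. To mislead us, one would have to act in a single copy, affect males specifically and be strong enough to exceed counting noise. That is possible, but nothing here suggests it.

At 20% survival, 3,000 adults include roughly 500 sons, giving a 95% counting uncertainty of roughly 20% on the ratio.

The ratio should therefore approximate the true fold effect of one mutant copy on male survival. It will be near 1 for no effect, 2 for a rise from 20% to 40%, and 0.5 for a fall to 10%.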